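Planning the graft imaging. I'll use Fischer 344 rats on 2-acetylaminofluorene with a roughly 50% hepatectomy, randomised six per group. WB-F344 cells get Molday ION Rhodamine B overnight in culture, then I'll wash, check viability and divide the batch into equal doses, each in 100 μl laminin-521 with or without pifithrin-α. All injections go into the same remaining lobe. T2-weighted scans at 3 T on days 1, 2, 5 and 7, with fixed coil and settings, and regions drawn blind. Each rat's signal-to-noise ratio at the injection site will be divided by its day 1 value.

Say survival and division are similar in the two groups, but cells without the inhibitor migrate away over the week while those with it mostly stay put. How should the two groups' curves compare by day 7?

I start with the direction of the signal. Molday ION is an iron oxide label, so it shortens T2 and makes the graft dark. Cells that leave carry iron with them, and the injection site should brighten towards normal liver. Because one labelled batch is divided between the groups, the inhibitor cannot have affected the initial loading.

My first worry is that MRI follows iron whether or not the original cells are alive. Dead cells can leave label in local macrophages, keeping the site dark. With similar survival, though, that residue should be similar in both groups. It would narrow the gap, but would erase it only if most of the iron were stranded, which fits poorly with substantial migration of labelled cells. Division is also matched, and mostly shares iron among neighbouring cells.

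I also wonder about saturation, since a dense deposit can stay near the noise floor despite losing some iron. That could delay recovery in the core, but a week of emigration should shrink and lighten the dark area. A region of fixed size covering the injection site should register that, although the change will not be proportional to cell number.

Both curves start at 1, and by day 7 I expect the group without pifithrin-α to have the higher normalised signal-to-noise ratio, rising above 1 as the dark spot fades. The inhibitor group should stay nearer 1, perhaps drifting as injection fluid and some label clear, because its cells keep their iron at the site.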